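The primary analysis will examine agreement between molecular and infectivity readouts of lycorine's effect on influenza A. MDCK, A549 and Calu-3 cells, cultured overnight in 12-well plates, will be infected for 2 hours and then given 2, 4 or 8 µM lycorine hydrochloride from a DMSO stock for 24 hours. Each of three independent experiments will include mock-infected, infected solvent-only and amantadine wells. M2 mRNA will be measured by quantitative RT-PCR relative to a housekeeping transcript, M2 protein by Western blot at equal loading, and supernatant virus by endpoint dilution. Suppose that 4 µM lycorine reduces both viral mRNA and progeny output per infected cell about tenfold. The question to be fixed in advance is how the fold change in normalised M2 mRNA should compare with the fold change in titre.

The two readouts have different denominators. Normalised M2 mRNA reports viral transcript relative to the cellular RNA recovered, whereas titre reports infectious output from the whole well. Loss of cells would therefore lower titre while leaving the mRNA ratio largely unchanged. This deserves consideration because lycorine inhibits protein synthesis and can be toxic with sufficient dose and time.

The size of the effect can be estimated. The fold reduction in titre should be about ten divided by the fraction of producing cells remaining relative to the solvent control. With 80% remaining, it would be about 12-fold, and with 70%, about 14-fold. These differ from tenfold by only 0.1–0.15 log10, whereas endpoint dilution typically varies by roughly 0.3–0.5 log10. A clear disagreement would require losing about two thirds of the cells or more. At 4 µM for only 24 hours, slowed growth and modest loss are much more likely than destruction on that scale, which would also be obvious in the monolayers and in the protein yields measured for equal loading. Cell loss is therefore unlikely to alter this comparison. Any reduction in spread between cells would lower both readouts together.

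For each cell line, both measurements will be expressed as log10 changes from the infected solvent-only wells of the same experiment, and their paired differences will be summarised across the three experiments. Differences within about 0.5 log10 will be read as agreement at the resolution of these assays. Mock wells will define background, and M2 protein will provide supporting evidence of direction.

At 4 µM, normalised M2 mRNA and titre should both fall about tenfold. This corresponds to a rise of about 3.3 cycles in normalised Ct and a fall of about one log10 in titre, with any slightly greater fall in titre expected to lie within assay scatter.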